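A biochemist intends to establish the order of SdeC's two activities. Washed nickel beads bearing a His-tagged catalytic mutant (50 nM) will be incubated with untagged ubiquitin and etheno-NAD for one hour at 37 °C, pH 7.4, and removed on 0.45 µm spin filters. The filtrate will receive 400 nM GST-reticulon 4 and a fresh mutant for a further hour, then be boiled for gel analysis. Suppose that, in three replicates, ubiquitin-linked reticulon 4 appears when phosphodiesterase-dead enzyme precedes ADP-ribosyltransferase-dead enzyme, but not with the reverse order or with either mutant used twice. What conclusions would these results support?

Let's follow the ubiquitin. In the successful order, the phosphodiesterase-dead enzyme still has its transferase, so it can attach etheno-ADP-ribose to ubiquitin but cannot process it further. That product is small, soluble and untagged, so it passes through the filter while the beads stay behind. The second enzyme has a working phosphodiesterase, which can release etheno-AMP and join phosphoribosyl-ubiquitin to reticulon 4.

In reverse, the phosphodiesterase meets unmodified ubiquitin and has nothing to work on. Ubiquitin and etheno-NAD pass into the second incubation, where the transferase makes the intermediate, but no phosphodiesterase remains to use it. Either mutant used twice likewise lacks one step.

What else could cross the filter? A 0.45 µm membrane will not retain enzyme that has come off the beads, so we could have both mutants working together in the second tube. But appreciable leakage should also give product in the reverse order, where ubiquitin and etheno-NAD are equally available. We see none. We would need leakage that was effective in only one direction, which is possible but less likely with washed beads and the same tag.

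Could we lose the intermediate on the beads, or destroy the linkage by boiling? Some loss could lower the yield, but the positive reaction shows that enough survives. The same handling applies to every combination, so it would not readily create this pattern.

We can therefore conclude that both activities are required, and that ADP-ribosylation precedes the phosphodiesterase-dependent transfer to reticulon 4. The first step needs no reticulon 4 and yields a diffusible intermediate stable enough to survive transfer, most plausibly etheno-ADP-ribosylated ubiquitin. The two activities can be supplied by separate SdeC molecules, with no E1, E2 or ATP added. The gel alone does not identify the modified residues or show whether wild-type SdeC normally releases the intermediate.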